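A reagent proven on one version of a molecule may overlook another. On antibody blots, oxidation of the enzyme PTEN normally produces a shifted band. After treatment with S-nitrosocysteine, however, a common antibody barely sees the oxidized protein, probably because its binding site is masked. Oxidation is underestimated even though a peroxide-treated control works.

**Exercise**

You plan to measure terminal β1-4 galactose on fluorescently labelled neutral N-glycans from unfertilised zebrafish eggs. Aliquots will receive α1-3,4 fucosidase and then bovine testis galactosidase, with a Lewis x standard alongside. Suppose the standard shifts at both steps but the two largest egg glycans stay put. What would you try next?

**Solution**

The control and the sample need not contain the same version of the target, and a control vouches only for its own. The Lewis x standard corresponds to the peroxide lane, and the galactosidase to the antibody. Galactose in another setting could go uncounted.

Here the troublesome version is known. Zebrafish antennae can carry an extra β1-4 galactose on their Lewis x galactose. The bovine enzyme leaves it on, and it shields the fucose from fucosidase, so two failed digests do not establish absence. PTEN's signal can be restored chemically, but this case needs structural evidence. Obtain both compositions by LC-MS, then look by MS/MS for an antenna fragment containing two hexoses, one N-acetylhexosamine and one fucose. That supports a cap without proving its linkage. Record "resistant, unresolved" until authentic standards, or methylation analysis and NMR, decide.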